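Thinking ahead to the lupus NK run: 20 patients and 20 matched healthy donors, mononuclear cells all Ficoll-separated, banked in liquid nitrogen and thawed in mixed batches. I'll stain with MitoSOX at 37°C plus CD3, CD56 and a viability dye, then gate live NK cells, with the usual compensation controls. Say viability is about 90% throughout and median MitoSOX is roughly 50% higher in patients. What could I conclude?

The first thing I'd weigh is the freezing, because thawing can stress mitochondria and raise MitoSOX fluorescence. Your groups share the same processing, though, and mixed batches spread the day-to-day variation across both. To create a 50% gap, thawing would have to affect patient cells considerably more. That is possible, but 90% viability throughout and a live-cell gate argue against gross differential damage. Subtler sensitivity isn't excluded, although it would itself be a difference between patient and donor cells. Provided storage times and delays before freezing are comparable, I wouldn't favour banking as the explanation.

The other consideration is what the dye measures. MitoSOX accumulates according to membrane potential and mitochondrial content, then fluoresces when oxidised, mainly but not exclusively by superoxide. More mitochondria or greater uptake could contribute appreciably to a difference of this size. That limits any claim that each mitochondrion produces more superoxide, while leaving the observation of more oxidised probe per cell intact.

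Assuming the difference holds across donors and batches, you could conclude that cryopreserved NK cells from lupus patients have about 50% higher MitoSOX signal, consistent with increased mitochondrial superoxide per cell. That is a reasonable disease-associated finding, though it doesn't establish a 50% higher production rate, impaired NK function, or whether disease or treatment is responsible. Measuring mitochondrial mass and potential in parallel would help explain the increase, and a few fresh samples would show whether its size carries over to unfrozen cells.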